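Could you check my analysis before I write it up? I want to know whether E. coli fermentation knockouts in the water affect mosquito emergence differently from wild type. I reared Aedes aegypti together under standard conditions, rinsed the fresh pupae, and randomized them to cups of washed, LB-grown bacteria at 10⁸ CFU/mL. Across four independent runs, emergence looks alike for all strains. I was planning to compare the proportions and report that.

Comparing knockouts at one heavy dose is standard, but it can hide defects in feeding larvae, probably because they digest the inoculum. Larval screens should therefore start near 10³ CFU/mL. Your animals met these strains as pupae, which do not feed, so the inoculum cannot have nourished them. Go ahead with your data. Fit a binomial mixed model with strain fixed and with run and cup random. Report each difference from wild type with its confidence interval, and limit the conclusion to pupal exposure at this density.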